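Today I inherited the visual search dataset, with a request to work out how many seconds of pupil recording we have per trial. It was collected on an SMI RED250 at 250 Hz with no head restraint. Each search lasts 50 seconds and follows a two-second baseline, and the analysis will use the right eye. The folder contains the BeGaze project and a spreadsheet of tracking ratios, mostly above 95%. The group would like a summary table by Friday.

It is tempting to multiply the spreadsheet column by 50, but what does that column count as lost? SMI leaves blinks out of the loss, and as far as anyone can tell its detector puts no ceiling on their duration. If the right eye vanished for 18 seconds and that was called a blink, the trial could still look almost perfect. The spreadsheet is only good for weeding out obvious failures.

So I need the sample-level export, with times, diameters and event labels for each eye. The right eye decides everything, since a healthy left trace does not vouch for it.

The main job is counting, and I must do it before interpolation or smoothing conceals the holes. I will call N the number of samples with a positive diameter and no blink label. Measured seconds are N/250, and coverage is N/12,500.

Beside those I will list each trial's longest blink. A real one takes a few tenths of a second, so throwing out trials above 5,000 ms is generous. Many short gaps could slip under that rule, which is why I will watch coverage too.

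Baselines get a harsher pass of their own, because a bad one spoils the whole corrected search. I will ask for at least 200 valid samples out of 500, with no blink above 500 ms.

After that I will mask 100 ms either side of every blink, do the remaining cleaning, and recalculate for usable seconds. Friday's table will show median and minimum measured and usable seconds for surviving trials, and how many trials each rule cost. I should warn the group that it could be a lot.

I don't know how badly this dataset is affected, and the evidence for these cutoffs is narrow. I will revisit them with histograms of blink length and coverage, then plot coverage against ratio. For mismatches, I will draw both pupils with blinks shaded. Short gaps in both eyes are believable blinks, while long or single-eye gaps point to the tracker.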